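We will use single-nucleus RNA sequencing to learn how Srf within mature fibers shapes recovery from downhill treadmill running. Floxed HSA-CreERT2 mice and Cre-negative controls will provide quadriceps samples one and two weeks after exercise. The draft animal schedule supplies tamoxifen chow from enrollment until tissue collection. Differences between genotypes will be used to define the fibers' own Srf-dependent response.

The chow overlaps with satellite cell activation. Differentiating progeny express HSA and could lose Srf, probably before fusion, contaminating the supposed fiber response with progenitor effects.

We will substitute five daily injections ending two weeks before running. Unexercised muscle will establish knockout, and in situ hybridization will measure Srf reintroduced by fusion. Extensive recovery of expression will leave negative findings unresolved.

Because laboratories report conflicting results on this driver's specificity, we will genotype sorted myogenic cells, differentiating ones included, on day 4, and delay running further if recombination depends on tamoxifen.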